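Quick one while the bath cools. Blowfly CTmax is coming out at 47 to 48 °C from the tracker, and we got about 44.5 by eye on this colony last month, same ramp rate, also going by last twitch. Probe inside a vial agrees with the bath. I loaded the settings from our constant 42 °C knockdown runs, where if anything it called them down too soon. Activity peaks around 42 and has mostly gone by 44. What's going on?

Most likely the settings from your 42 °C runs are letting noise count as movement after the flies have stopped. Activity fading by 44 matches your manual result, and a last-twitch rule needs only one late blip to add several degrees. Missed twitches can make the same settings call knockdown early, but on a long ramp false detections probably outweigh them, so check the direction of bias separately for each assay.

Watch the footage at the called endpoint for five flies, and run an empty vial or fly-free patch through the tracker for the whole ramp. That should separate these causes:

1. If the fly is still and the blank registers movement, it's image noise. Bubbles, condensation and shimmer can build as the bath heats, so settings from 42 °C needn't transfer. Tighten the regions and set the threshold just above the signal from dead flies at 47 to 48.

2. If the body slides or the legs slowly curl, it's vibration or heat rigor. Steady the rack and require several active frames within a few seconds.

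3. If the call lands on a real last twitch, check the conversion from time to temperature for an inherited frame rate or start offset. This is less likely, given your sensible activity curve.

Tune against ten ramped flies scored by eye, since too strict a filter will call them early, then check on another ten and save separate ramp settings. Today's videos should be recoverable, by hand if necessary. Before the next run, wipe off any bubbles and add a dead fly as a control.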